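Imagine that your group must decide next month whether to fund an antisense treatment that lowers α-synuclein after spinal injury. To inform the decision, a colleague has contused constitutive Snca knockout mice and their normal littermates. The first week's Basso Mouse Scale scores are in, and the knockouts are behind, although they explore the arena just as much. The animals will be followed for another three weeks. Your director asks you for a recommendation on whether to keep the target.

A walking score reflects both the circuitry that survives and the drive it receives. These knockouts have altered dopamine signalling, and injury probably exposes a weakness they previously compensated for. They can lag by roughly two points while retaining more axons, so the curve alone could make you discard a useful target. Normal activity cannot exclude this, and neither can shams.

On day 14, then, score both genotypes, give the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and have the same blinded raters rescore 15 minutes later. Include randomized vehicle groups, subtract each first score from the second, and test the genotype-by-treatment interaction. Record ten minutes of movement time with and without drug.

A temporary gain only in knockouts, without extra activity, suggests surviving circuits that lack drive. Equal gains suggest nonspecific facilitation, and no gain settles nothing. The evidence for this test is slim, so those controls matter.

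What do you tell the director? If stepping is rescued and tissue counts show sparing, keep the target under consideration, and test temporary suppression after injury before claiming therapeutic value.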